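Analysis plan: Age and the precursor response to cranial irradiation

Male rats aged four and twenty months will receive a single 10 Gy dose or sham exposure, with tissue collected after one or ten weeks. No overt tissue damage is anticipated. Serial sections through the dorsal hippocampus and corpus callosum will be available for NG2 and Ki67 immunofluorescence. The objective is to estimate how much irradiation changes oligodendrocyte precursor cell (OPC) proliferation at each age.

The primary outcome will be nonvascular Ki67+/NG2+/Iba1− cells per cubic millimeter. Iba1 exclusion is essential because dividing microglia can display NG2 and extensive branches in intact brain. We anticipate approximately eightfold more of them in young adults at one week, which would tend to exaggerate an NG2-only estimate.

All three markers will be applied together, without substituting CD68 for Iba1. Scorers will require perinuclear NG2 or Iba1 labeling in confocal stacks with steps of about 0.5 µm. Iba1+ cells will be classified as microglia or macrophages irrespective of NG2. Adjacent NG2/Iba1/PDGFRα sections will test whether nearly all presumptive OPCs express PDGFRα.

Both dividing populations will be reported by region, age and interval. Because its magnitude is uncertain, contamination will be measured in every group as c = (Iba1+/NG2+/Ki67+ cells)/(all NG2+/Ki67+ cells). Pooled fold changes against age-matched shams will be multiplied by (1 − c_irradiated)/(1 − c_sham).

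Scorer agreement will not be taken as evidence of identity, nor proliferation as evidence of population growth or oligodendrocyte production.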